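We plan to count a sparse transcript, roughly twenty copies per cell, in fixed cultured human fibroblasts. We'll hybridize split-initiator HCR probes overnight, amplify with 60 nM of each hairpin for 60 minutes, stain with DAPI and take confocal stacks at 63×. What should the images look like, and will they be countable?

Merging spots are the first concern in counting, but twenty copies leave ample room in a fibroblast. A generous supply of amplifier can also give target-free signal when it has many hours to act, probably by adhering or polymerizing on its own. That is how 60 nM hairpins can inflate counts in paraffin sections amplified overnight, where 6 nM is a sensible starting point.

Your overnight step, however, is only the probe hybridization. The hairpins get one hour, within the 45 to 90 minutes of conventional digital HCR, for which 60 nM is the established concentration. Expect small, separate, countable spots, and run the amplification as written.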